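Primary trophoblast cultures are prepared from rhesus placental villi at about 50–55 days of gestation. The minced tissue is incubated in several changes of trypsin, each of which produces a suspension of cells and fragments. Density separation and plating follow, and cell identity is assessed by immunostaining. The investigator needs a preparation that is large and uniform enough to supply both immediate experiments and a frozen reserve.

The working stock should normally come from the fourth through eighth digests. Ending the procedure earlier as a precaution against stroma can leave most usable trophoblasts in the flask. Prolonged mild digestion need not produce appreciable stromal contamination once the cells have been separated and plated.

All incubations take place at 37 °C.

| Round | Trypsin | Minutes | Agitation | Use |
|---|---|---|---|---|
| 1 | 0.1% | 10 | No | Comparison |
| 2 | 0.2% | 10 | No | Comparison |
| 3 | 0.2% | 30 | Yes | Comparison |
| 4–8 | 0.2% | 30 each | Yes | Stock |

Quench each harvest with serum to 10%. Pellet, pool and filter the cells, centrifuge for 20 minutes on 30%/65% Percoll, and plate the washed interface on collagen.

At 24 hours, at least 90% of all cells should be positive for cytokeratin 7 and negative for vimentin. Both stains are necessary, because an early pool can be almost entirely cytokeratin-positive yet less than half pure once double-positive cells are excluded.

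Support for this schedule is limited. Whenever the tissue source or enzyme changes, choose the pool by measuring each round's purity, yield, attachment and survival after freezing.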